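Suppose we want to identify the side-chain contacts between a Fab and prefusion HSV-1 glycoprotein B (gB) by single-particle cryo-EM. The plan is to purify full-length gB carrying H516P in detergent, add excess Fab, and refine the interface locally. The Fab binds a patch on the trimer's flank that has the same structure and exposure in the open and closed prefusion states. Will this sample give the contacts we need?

Each particle image is a noisy projection of one molecule. After alignment, the reconstructed density in a region is approximately a weighted average over the states included:

local density = f × closed density + (1 − f) × open density,

where f is the closed fraction of the prefusion particles.

The construct sets f. In full-length, detergent-solubilized HSV-1 gB, H516P traps the open, primed conformation and takes f to about zero. Relative to a purely closed map, the error is therefore

(1 − f) × (open density − closed density).

At the apex or along the central helices, that difference is large. Anyone seeking the closed structure there must omit the proline and use wild type or the S392C/A527C disulfide.

At this Fab's patch, however, the two densities are equal, so the error vanishes for every value of f. H516P costs nothing at the interface, and it usefully keeps particles from being lost to the postfusion form.

Go ahead with H516P. Form the complex, select the well-resolved classes with bound Fab, refine with a mask around the epitope and the variable domains, and model the contacts from that map.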